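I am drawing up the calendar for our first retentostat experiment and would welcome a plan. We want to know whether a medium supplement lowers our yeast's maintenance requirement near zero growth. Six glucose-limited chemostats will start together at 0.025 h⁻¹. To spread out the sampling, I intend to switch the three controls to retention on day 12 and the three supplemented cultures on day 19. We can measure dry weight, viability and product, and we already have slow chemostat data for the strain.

Stagger the inoculations so that every culture has the same time in the chemostat. Your calendar gives controls about seven volume changes and supplemented cultures about eleven. Both satisfy the usual washout rule, but the cells may adapt differently once glucose becomes scarcer. In recombinant Komagataella phaffii, a delay like this can roughly double maintenance and reduce survival and yield, which could hide any benefit of your supplement.

Choose two switch dates and put both treatments in each group. Start chemostat feeding twelve days before each date, confirm steady state, and switch on time. If equipment will be late, inoculate later. Keep any overrun separate in the analysis.

Fit maintenance from each biomass curve by subtracting the glucose used for growth and product from uptake per viable biomass. Track viability throughout, because dead cells stay in the vessel. Check the curves against predictions from your slow chemostats.

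Evidence for the duration effect is limited, and its size may differ in your yeast. Replicated controls at two durations would show how much scheduling freedom you have.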